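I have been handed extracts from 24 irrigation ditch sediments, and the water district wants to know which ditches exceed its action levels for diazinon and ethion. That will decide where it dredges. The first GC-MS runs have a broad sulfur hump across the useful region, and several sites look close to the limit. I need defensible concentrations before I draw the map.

I should desulfurize with high-purity copper granules of 10–40 mesh and measure the recovery before classifying any ditch. My reflex was to avoid copper with these pesticides, but its destructive reputation comes from fine powder. Granules should leave nearly nine-tenths intact, at least in solvent. If I assumed that half was lost and doubled my results, I could send the dredger to compliant ditches. Tetrabutylammonium sulfite would cost me more effort without being gentler overall.

I'll activate the metal in concentrated HCl, then give it three washes each of ultrapure water, methanol and finally dichloromethane. Each extract gets half a teaspoon at a time until new additions stop tarnishing, then a night in the fridge, with a top-up if more tarnish develops.

I can't assume that solvent behavior holds in ditch mud or at trace levels. I'll therefore spike real extract near the action levels in triplicate, add internal standard after cleanup, and divide treated by untreated normalized responses, subtracting native pesticide from both. The map can follow once recovery and a treated blank pass and the sulfur hump disappears.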